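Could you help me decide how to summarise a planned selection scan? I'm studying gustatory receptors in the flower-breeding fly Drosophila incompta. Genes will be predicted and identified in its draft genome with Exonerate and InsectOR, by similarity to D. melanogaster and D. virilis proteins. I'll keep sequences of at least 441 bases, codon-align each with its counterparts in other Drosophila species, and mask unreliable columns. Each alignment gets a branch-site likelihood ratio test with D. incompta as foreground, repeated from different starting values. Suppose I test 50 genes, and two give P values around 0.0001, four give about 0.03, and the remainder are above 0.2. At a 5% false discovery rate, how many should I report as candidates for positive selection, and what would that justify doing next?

I'll start with the Benjamini–Hochberg thresholds, which for 50 tests rise by 0.001 per rank. The two values near 0.0001 easily clear 0.001 and 0.002. The next four face thresholds of 0.003 to 0.006, so 0.03 misses by at least fivefold. I would expect up to about 1.5 values that small among 50 null tests anyway.

Could a paralogue have been aligned as the orthologue? Gustatory receptors duplicate readily, and a mismatch would assign extra divergence to the foreground branch. However, most family members differ far more from each other than orthologues do within Drosophila, and having two reference species helps. I would expect confusion mainly among recent duplicates, which calls for checking the hits without discounting the scan.

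I also wonder about local errors. A 441-base sequence covers roughly a third of a typical receptor, which mainly costs power, but a few miscalled codons at an exon boundary can produce a very small branch-site P value. Masking reduces that risk, whereas different starting values only address convergence. Nothing given suggests that either hit is such an artefact.

I would report two candidates, each with an adjusted P of about 0.0025, and list the other four as not significant, at about 0.25. That justifies confirming the two genes' orthology with gene trees and synteny, inspecting the reads and alignments at the implicated codons, and then pursuing population or functional work. It does not yet establish adaptation to flower breeding.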